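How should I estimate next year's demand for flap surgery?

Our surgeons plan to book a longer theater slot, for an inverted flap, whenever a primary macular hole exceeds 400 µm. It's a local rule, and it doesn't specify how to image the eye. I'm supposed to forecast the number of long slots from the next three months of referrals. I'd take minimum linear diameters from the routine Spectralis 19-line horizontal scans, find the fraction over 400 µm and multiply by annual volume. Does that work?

The arithmetic works, but the fraction depends on the scan pattern. Your raster averages some 50 µm less than radial imaging. Across the 250 and 400 µm cutoffs together, about a fifth of holes switch groups. Only the upper cutoff affects you, but a hole reading, say, 375 µm could well exceed it on a radial scan. If the surgeons size holes radially when booking, a raster forecast will tend to leave you short of long slots.

Since your rule isn't tied to horizontal measurements, agree with them on radial sizing before you start counting. Have each referral imaged with 24 radial sections, centered manually on the hole. The grader should choose the cut with the widest opening, measure its narrowest gap parallel to the pigment epithelium while avoiding any operculum, and record the mode. Don't substitute a blanket 50 µm addition, which is unvalidated and ignores wide variation between eyes.

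Write that scan mode into the booking rule, then multiply the fraction over 400 µm on radial scans by your annual volume and request that many long slots.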